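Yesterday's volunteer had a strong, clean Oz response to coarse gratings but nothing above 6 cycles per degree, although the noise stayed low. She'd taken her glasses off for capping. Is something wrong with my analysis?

Your analysis is probably fine. If her glasses stayed off, blur is much the likeliest explanation, because it removes fine gratings while sparing coarse ones. A strong coarse response with consistently low noise suggests that the recording and pipeline worked.

Ask for her prescription and whether she put the glasses back on. One or two dioptres of defocus at the screen distance could be enough. The quickest confirmation is to repeat a short run with and without correction, at perhaps 2, 4, 8, 12 and 16 cycles per degree, asking whether she sees the stripes. Glasses usually fit with the arms over the cap, and her own contact lenses or trial lenses also work.

If she still can't see the fine stripes with correction, check her chart acuity, then the viewing distance and rendering, aiming for at least four pixels per cycle. If she sees them clearly but has no response, look at neighbouring electrodes and collect more trials, since fine gratings give smaller signals. I'd only suspect condition labels or sweep timing if other volunteers cut off at the same point.

Mark yesterday's session as uncorrected and leave it out of acuity estimates. For future sessions, add a quick acuity check at the screen distance after capping, with glasses back on.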